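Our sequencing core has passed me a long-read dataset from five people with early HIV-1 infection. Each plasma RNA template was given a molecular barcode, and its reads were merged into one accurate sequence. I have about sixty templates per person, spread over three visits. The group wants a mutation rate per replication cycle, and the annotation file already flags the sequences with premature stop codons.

Barcodes establish separate templates, but those templates may share one mutation. Stop-bearing genomes can persist, probably by borrowing proteins from intact neighbours, so counting every carrier inflates the rate. At this depth, ordinary polymerase errors almost never coincide. I will therefore pool each person's visits and count identical stops once, unless they clearly arose in different founder lineages.

Before merging anything, I must screen tryptophan codons for APOBEC3-type guanine-to-adenine changes, which can recur independently. If editing appears, its target sites get their own rate, and I merge their repeats only given evidence of common descent.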